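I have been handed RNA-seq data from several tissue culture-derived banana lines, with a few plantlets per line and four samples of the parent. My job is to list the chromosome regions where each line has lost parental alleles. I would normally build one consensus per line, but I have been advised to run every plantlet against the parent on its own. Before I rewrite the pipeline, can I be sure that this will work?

Yes, for recovering losses that my samples show and a consensus would throw away. In a triploid banana line, plantlets are known to differ in megabase-scale losses on one chromosome. If I demand agreement, one plantlet that keeps the alleles cancels the call, even when about nine in ten of the line have lost them. Separate comparisons remove that veto. They cannot show me a type that I never sampled.

So I need sites that are heterozygous in all four parent samples, with depth above 10 and more than five reads for each called allele. For each plantlet I will plot where these turn homozygous, looking for runs across neighboring genes. Running each parent sample against the other three gives me the background.

I also need DNA, because a silenced allele looks lost in RNA. The suggested follow-up hasn't been weighed against other designs, but it covers both frequency and chimerism. I will keep every run above background, genotype roots from about 50 plantlets, and test leaves, stem, rhizome and roots from three plants alongside the parent.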